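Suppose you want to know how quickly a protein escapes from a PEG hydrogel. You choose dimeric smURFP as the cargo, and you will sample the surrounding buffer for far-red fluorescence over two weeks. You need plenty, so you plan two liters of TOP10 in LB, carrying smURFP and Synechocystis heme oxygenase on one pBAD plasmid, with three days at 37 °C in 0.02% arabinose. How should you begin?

Try a tenth as much arabinose before you fill those big flasks. Grow one small culture at 0.002% and another at 0.02%, purify both, and write down two numbers for each: how much protein you recovered, and its absorbance at 642 nanometers divided by that at 280.

Why that ratio? It follows how much of your protein carries biliverdin, and only that portion glows. You might trust the heme oxygenase to take care of this, but with heavy induction you can end up with pigment on just a fifth of the chains. Gentle induction can bring that to around ninety percent. Those figures have little replication behind them, which is why you run your own pair.

Now think about your gel. Empty protein takes up part of the dose and gives you nothing to detect in those faint early samples. You should expect a smaller harvest with less inducer, and I can't tell you how much smaller. So if your usual prep is loaded well enough to see early release, keep it. Otherwise, grow the two liters at 0.002%, provided the ratio climbs and you recover enough to cast your gels.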